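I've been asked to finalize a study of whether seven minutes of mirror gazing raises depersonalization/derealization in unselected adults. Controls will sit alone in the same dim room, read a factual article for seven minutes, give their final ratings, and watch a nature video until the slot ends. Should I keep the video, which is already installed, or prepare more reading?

My controls receive something that could act on them. Whenever a comparator imitates the treatment, the difference between them shrinks. In rats, injected vancomycin is meant to spare the gut, yet shifts microbial metabolites much as oral dosing does, possibly by arriving in bile.

Passive nature viewing in a dim room likewise raises detachment in average and high dissociators, so it can mask an induction. But it must come before the measurement to do so, and mine comes after the final ratings. My real comparator is the article. I'll keep the video, skip the extra material, and compare the groups' ratings as planned.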